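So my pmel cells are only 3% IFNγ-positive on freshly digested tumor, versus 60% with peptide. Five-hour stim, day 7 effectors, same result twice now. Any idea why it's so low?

My best bet is poor antigen presentation. Assuming this is B16, it expresses little H-2Db, and mouse gp100 binds Db much more weakly than the human peptide usually used as the control.

Next time, split the digest and pulse half with 1 µM human gp100 peptide for an hour, then wash well.

- If pulsing rescues the response, presentation is limiting. Culture the tumor cells with 20 ng/mL IFNγ for 24 to 48 hours and wash before use.
- If it doesn't, suspect too few viable tumor cells or myeloid suppression. Remove dead and CD45-positive cells, then plate 100,000 each of targets and effectors in round-bottom wells.

Include IFNγ-treated cultured B16 as your realistic benchmark, and gate on Thy1.1 if available so endogenous CD8s don't dilute the percentage. If IFNγ stays low, try adding anti-CD107a at the start and monensin after an hour, since weakly stimulated cells may degranulate while making little cytokine.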